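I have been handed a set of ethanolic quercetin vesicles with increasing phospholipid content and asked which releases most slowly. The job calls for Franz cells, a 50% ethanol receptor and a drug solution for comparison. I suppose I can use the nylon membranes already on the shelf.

What catches my eye is nylon under the richest formulation. Nylon can cut a lipid-rich quercetin formulation's rate to roughly a third of that through PTFE, reversing its rank, while solution crosses both about equally fast. I could mistake that widened gap for sustained release, so it cannot justify my membrane.

Vesicles might associate with nylon, but that is untested and would not change my choice. PTFE retains less drug and has shorter lags. I will run everything on hydrophobic 0.2 µm PTFE, soaked for one hour in half ethanol, half water by volume.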